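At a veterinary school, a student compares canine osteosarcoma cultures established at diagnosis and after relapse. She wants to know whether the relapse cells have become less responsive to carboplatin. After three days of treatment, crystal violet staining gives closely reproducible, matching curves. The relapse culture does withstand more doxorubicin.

**Has she excluded carboplatin resistance?**

She has not. Slowly dying cells may still take up dye, making a sensitive culture resemble a resistant one.

**Do reproducibility and the doxorubicin result settle it?**

They do not, because neither establishes that carboplatin had enough time to act.

**What should she do next?**

She should expose parallel plates for three and five days, extend the doses downward, and keep untreated wells proliferating. She should then compare IC50(relapse)/IC50(diagnosis) between durations. Masking in dog cells is an extrapolation from limited evidence, which this comparison will test.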